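Impose the wrong structure on a model, and its free parameters inherit the error.

Protein chemists often assume that a molecule unfolds in one step. Reinforce a loose outer helix, and that analysis may announce a large gain in overall stability although the core barely benefits. Several transitions have probably merged into one smooth curve.

Environmental chemists often assume that plastic absorbs a pollutant along one exponential starting at zero. When there is a rapid early gulp, the fitted rate constant rises to accommodate it. Again the curve looks fine and the number is wrong.

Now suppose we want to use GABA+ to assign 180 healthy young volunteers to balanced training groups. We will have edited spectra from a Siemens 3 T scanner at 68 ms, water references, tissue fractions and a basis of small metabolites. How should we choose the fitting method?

Here too the description is simpler than the sample, so something adjustable may cover the gap. Our helix, or our gulp, consists of macromolecules at 3.0 ppm and a separate feature at 3.2. Let GABA widen and it probably engulfs both, erasing the residual while misranking our volunteers.

So residual size cannot choose for us. Give the macromolecules their own Gaussian, two protons and 14 Hz wide, and add it to GABA. Freeing the intercept helps with plastics, but keep our baseline stiff, since a flexible one probably steals real signal. Check that the components avoid 3.2 ppm. Finally, correlate the estimates with grey matter fraction before tissue correction, and distrust any method that tracks it clearly worse.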